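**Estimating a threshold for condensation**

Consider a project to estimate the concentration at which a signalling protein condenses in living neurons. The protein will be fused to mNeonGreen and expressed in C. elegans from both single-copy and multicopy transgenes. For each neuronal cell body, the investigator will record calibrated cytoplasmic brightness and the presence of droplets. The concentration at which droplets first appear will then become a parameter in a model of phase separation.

The important detail is that the droplets will be seen only through mNeonGreen. In some worm neuronal cell bodies, this tag collects into foci a little under a micrometre across without any partner. They are pronounced with multicopy expression and weaker from a single copy. A rise in droplets with expression could therefore come from the tag, and the single-copy animals are not a guaranteed clean baseline. Moving the tag to the opposite terminus is no dependable escape.

The most valuable step is to build the series with monomeric EYFP (mEYFP), which alone remains diffuse even when overexpressed. Confirm that it carries A206K. Where it is unsuitable, try another monomeric GFP derivative and examine it unfused. Avoid mCherry, which aggregates in vivo. The contrast is established for partner-free tags in young adult head neurons, and must be checked for fusions and other cells.

If mNeonGreen strains already exist, proceed as follows. First, image the free tag at each expression level, with the same promoter, neurons and age. Inspect many cells, since foci occur only in some. Similar foci put the droplets in doubt but do not show them to be false.

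Second, use photobleaching as a partial test. Foci of overexpressed mNeonGreen recover by only about 30% in 45 seconds, although the diffuse pool recovers readily. Droplets that recover readily are unlike them. Poor recovery is uninformative, because vesicles and genuine stable structures share it.

Third, remake the fusion with mEYFP at comparable expression, even if the free tag looked diffuse. Droplets that remain are independent of mNeonGreen. Those that disappear may be artefacts or genuine acidic compartments, and antibody staining of the untagged protein separates the two.

Fit the threshold to the mEYFP series if droplets appear there. Report droplets seen only with mNeonGreen as possible artefacts, and keep them out of the model.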